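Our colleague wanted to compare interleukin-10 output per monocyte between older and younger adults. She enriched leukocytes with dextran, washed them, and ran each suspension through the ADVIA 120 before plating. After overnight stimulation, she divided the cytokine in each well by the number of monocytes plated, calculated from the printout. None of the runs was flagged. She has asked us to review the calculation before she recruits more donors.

Measure the monocyte fraction by flow cytometry with lineage markers, and multiply it by the leukocytes plated, calculated from the analyser's baso-channel total. That nuclear count survives isolation, but the peroxidase differential does not. Neutrophils shed myeloperoxidase even during gentle dextran preparation, and some are then counted as monocytes. Because neutrophils are so plentiful, misreading a modest share could double her denominator and halve the apparent output per monocyte. No established correction factor exists, so the present figures should remain provisional unless she kept material for an independent differential.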